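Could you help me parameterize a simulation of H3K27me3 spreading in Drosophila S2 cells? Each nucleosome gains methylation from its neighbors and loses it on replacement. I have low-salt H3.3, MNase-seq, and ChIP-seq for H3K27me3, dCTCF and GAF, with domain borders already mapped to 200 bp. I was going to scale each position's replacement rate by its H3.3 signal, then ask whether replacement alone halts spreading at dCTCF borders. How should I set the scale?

H3.3 abundance reflects both which variant is deposited and how long it stays, so it need not rise with replacement rate. At dCTCF borders, low-salt H3.3 peaks where metabolic labeling shows less turnover than nearby, although both increase at GAF sites. Your scaling would put a fast eraser where replacement is probably slow, and could manufacture the barrier you are testing.

Take relative rates from S2 new-histone labeling (CATCH-IT) instead. Orient your borders alike, group them by proteins bound within 1 kb, and keep non-border dCTCF sites separate. Overlay labeling, H3.3 and MNase density for each group, comparing the H3.3 summit with its flanks. Confirm that labeling rises at GAF sites, and check that any border dip remains after accounting for occupancy. Feed the class-average labeling profiles into the model.

Until you have those, run the borders with a range of rates at and below the flanking rate. The direction rests on averaged profiles from one cell line, and its size is unsettled, so do not fix a fold reduction.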